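A few hours without serum, repeated the next day, leave fewer mouse B cells switching to the antibody class IgE. The stimuli are still present, and switching to another class looks normal, but the cells have lost steroid hormones that serum ordinarily provides.

Likewise, fibroblasts moved to low glucose reportedly incorporate much less labelled galactose into their lipids. There is plenty of tracer, but probably too little energy and building material. The missing ingredients differ, yet each pared-down medium makes capable cells seem incapable.

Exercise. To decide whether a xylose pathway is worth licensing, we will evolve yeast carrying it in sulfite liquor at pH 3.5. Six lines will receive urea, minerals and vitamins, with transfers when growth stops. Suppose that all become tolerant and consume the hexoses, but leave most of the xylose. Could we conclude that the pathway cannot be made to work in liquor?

Solution. We would be judging an ability from one sparse medium. Xylose, like the stimuli or the tracer, is present without any assurance that cells can act on it. Improved tolerance, like the unaffected antibody class, gives false comfort. Since yeast turns to xylose only after hexoses and acetate, undernourished lines probably stop before its use can be selected. We might reject a serviceable pathway.

The comparison has a limit. B cells can be rescued within the assay, whereas enriching our final assay cannot replace selection that never occurred.

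No such conclusion follows, then, because evolution solely in cheap medium can itself give this result. Some lines evolved to high density with yeast extract go on to consume xylose even on minerals. Run most lines with 10 g/L extract, restart at OD600 0.1 or less, and confirm xylose consumption before transfers. Judge the pathway only after screening isolates from every line for residual xylose in concentrated urea-mineral liquor.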